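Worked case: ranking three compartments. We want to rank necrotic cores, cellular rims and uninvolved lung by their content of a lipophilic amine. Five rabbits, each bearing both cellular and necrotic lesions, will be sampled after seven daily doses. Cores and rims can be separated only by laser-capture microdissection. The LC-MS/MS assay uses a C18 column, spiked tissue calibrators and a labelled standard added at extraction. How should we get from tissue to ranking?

Begin by tracing the routes of sample and standard. The sample's is longer, and its first stretch is unmonitored. Whenever this is so, a result reflects both how much was present and how much reached the monitored stage. Ranking different materials may then amount to ranking their yields.

In this case, the first stretch includes sectioning, dissection and release of bound drug. Yields can be as low as a tenth in cellular lesions and two fifths in lung, probably because of breakdown or incomplete extraction, although these sizes are known for just one compound. A rim richer in drug than lung could thus appear poorer, with flawless calibration curves.

The solution is to tie each tissue's microdissection values to conventional homogenates before ranking anything. At necropsy, divide each rabbit's lung and cellular lesions between the two methods, trimming adjacent lung from the lesions. Test stability in each matrix, and keep time at room temperature short.

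Calculate f, the microdissected concentration divided by the homogenate concentration, as a geometric mean with a confidence interval for each tissue. Divide the microdissected values by it, remembering that whole lesions only approximate rims.

The cores have no homogenate, so borrow the factor of the most similar tissue, here the cellular lesion. Label that as an assumption, and assign the cores a rank only if it holds under other plausible factors.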